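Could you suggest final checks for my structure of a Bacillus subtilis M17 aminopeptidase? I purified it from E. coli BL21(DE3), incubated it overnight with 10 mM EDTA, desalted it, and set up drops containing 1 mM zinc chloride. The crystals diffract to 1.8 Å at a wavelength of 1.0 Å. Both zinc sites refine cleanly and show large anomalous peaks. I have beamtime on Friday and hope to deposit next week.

Use Friday to confirm that those ions are zinc, because manganese would pass both your checks. Host manganese can persist at both sites through a preparation like yours, although there are too few examples to say how commonly.

1. Rinse a crystal in zinc-free cryoprotectant and measure its X-ray fluorescence. Compare the manganese line at 5.90 keV with the zinc line at 8.64 keV, remembering that leftover liquor contributes.
2. Most importantly, bracket the zinc edge (1.283 Å) on this one crystal with datasets at 0.98 and 1.305 Å. Leave Friedel pairs unmerged.
3. Compute anomalous difference maps to equal resolution with your refined phases, calibrating against sulfurs where you can see them.
4. Take each site's long-to-short wavelength peak ratio. About 0.2 supports zinc, about 1.6 fits manganese, and an intermediate figure suggests a possible mixture. Because iron, cobalt, nickel, and copper also give increases, rely on the spectrum to distinguish them.

Run your last refinement afterward, with the scattering factors and bond lengths of whichever element the measurements support.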